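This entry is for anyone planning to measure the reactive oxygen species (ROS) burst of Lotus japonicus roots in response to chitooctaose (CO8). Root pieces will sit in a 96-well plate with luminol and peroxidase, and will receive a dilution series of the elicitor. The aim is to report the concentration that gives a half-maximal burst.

Each light curve comes from tissue responding to whatever elicitor remains in its well, which may be less than was added. Medicago truncatula lateral roots remove about half of applied CO8 within 10 minutes. The chitinase inhibitor acetazolamide slows that loss, and it strengthens the burst of Medicago primary root segments given 1 µM CO8. Neither effect can be assumed for Lotus, so proceed as follows.

1. Fix the amount of tissue and the well volume, because the rate of any loss may depend on both.
2. Sample the solution at 0, 10 and 30 minutes, with root-free solution for comparison, and follow CO8 roughly by MALDI-TOF mass spectrometry. This reveals a loss, but not its cause. If CO8 holds steady through the assay, run the ordinary series without inhibitor.
3. If it falls, pretreat roots for 30 minutes with 1 mM acetazolamide, and keep 1 mM present with the CO8. Give parallel roots 0.1% DMSO, and match solvent throughout. Repeat the sampling to learn whether the drug protects CO8 in Lotus.
4. Test CO8 and the non-chitin elicitor flg22 at doses giving clear but submaximal bursts, so that an increase can be seen. Run both, plus blanks and tissue-free peroxide wells, with and without the drug at matched pH. Acetazolamide also inhibits carbonic anhydrases, and could change general responsiveness.
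5. If only the CO8 burst rises, preservation is the likelier explanation, so run the full series under both conditions. If the flg22 or peroxide signal changes, do not estimate sensitivity with the drug. If nothing changes, omit it, even though CO8 may still be disappearing.
6. Label the dose axis as starting concentration. Protection is partial even in Medicago, and fragments of four or more sugar units remain active, so do not apply a correction factor. Report any treated midpoint beside its solvent control.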